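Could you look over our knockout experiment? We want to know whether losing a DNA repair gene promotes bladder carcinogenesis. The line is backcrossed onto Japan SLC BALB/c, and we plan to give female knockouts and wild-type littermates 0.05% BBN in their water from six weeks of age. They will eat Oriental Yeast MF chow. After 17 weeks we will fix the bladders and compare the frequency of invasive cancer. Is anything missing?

Your wild-type mice will probably get their cancers above the bladder. On this regimen and chow, Japan SLC BALB/c females mainly develop invasive carcinoma of the renal pelvis or ureter. Expect it in over four-fifths of those you can evaluate, with bladder cancer in under a fifth. Your gene could strongly affect urothelial cancer without your slides showing it. I would proceed this way.

1. Settle which site matters. These females suit an upper tract question. For the bladder, choose C57BL/6J males. Males of your existing line could spare you a backcross, since the bladder is also the right place to look in BALB/c males.

2. Keep both genotypes on one recorded diet, and stay with MF if you want upper tract tumors. Purified AIN-93G without added alanine, begun a week before BBN, nearly abolishes those tumors through week 17 for reasons still unknown, although bladder cancer still develops.

3. Pilot a few wild-type females, since the pattern isn't established for your colony. Record weight and water intake. Severe wasting despite normal drinking probably reflects upper tract cancer. Allow for up to about a third dying unexpectedly.

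4. At decline, death or week 17, section the bladder, both renal pelves and the full length of both ureters. Tumors often affect just one side. Include animals found dead.

5. If any mice cannot be examined, give each genotype's incidence as a range, treating those mice first as negative and then as positive.

Hold the main cohort until you have read the pilot slides. Healthy mice without upper tract tumors call for a review of diet, source and BBN intake, while sick mice without them call for a search for another cause. If declining mice have invasive upper tract cancer, test the knockout at that site, or move to males if the question must remain about the bladder.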